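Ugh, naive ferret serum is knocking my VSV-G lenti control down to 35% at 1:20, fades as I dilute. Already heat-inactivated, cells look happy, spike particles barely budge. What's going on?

Ferret serum can neutralize VSV-G particles nonspecifically, even after heat inactivation and receptor-destroying enzyme, and that's most likely what you're seeing. The mechanism and how often it happens are unclear. Healthy cells and a steady spike signal argue against toxicity or an effect on the lentiviral core or reporter. The runner-up is leftover complement, which VSV-G particles can be very sensitive to, especially if someone else did the inactivation. Real antibody is unlikely in a naive animal.

I'd switch the control to RdPro, a modified RD114 envelope that ferret sera seem to spare, once you've checked it on one plate. Against both envelopes, run twofold dilutions from 1:20 to 1:640 of the serum as it is, an aliquot given a verified 30 minutes at 56°C in a water bath, and a few other ferrets, naive and immune. RdPro should stay near 100% throughout. If reheating fixes VSV-G, it was probably complement. If all the ferrets do it, it's species background. If it's only this one, look for milkiness or hemolysis and try another bleed. For fatty serum, spin at about 15,000 g for ten minutes and take the liquid beneath the fat.

If you can't get RdPro, keep 1:20, set the positivity cutoff from naive sera on spike, and try another control envelope, such as amphotropic MLV, with the same check. You could also start where naive sera leave about 80% of the VSV-G signal, perhaps 1:80 or 1:160, but that would cost you weak spike titers. Protein A purified IgG is the fallback for important samples that remain ambiguous.

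Your spike assay itself looks fine. Just normalize spike to its own no-serum wells rather than to VSV-G, because dividing by 35% would inflate the signal nearly threefold and hide real neutralization.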